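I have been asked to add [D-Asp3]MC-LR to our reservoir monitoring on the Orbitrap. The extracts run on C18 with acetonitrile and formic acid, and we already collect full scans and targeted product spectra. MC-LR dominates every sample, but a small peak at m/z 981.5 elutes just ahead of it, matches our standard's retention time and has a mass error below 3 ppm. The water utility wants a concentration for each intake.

Integrating that accurate-mass peak could credit [D-Asp3]MC-LR with material that belongs to its isomers. MC-LR can be accompanied by dmAdda variants, which lack an Adda backbone methyl and can coelute with my target. Their formula is identical, so resolving power cannot help. They also give 135.1 and 213.1, so the usual ion ratio can pass.

I need fragments that show where the methyl is missing. From the 981.5 product spectra, I will quantify on 539.3 and qualify on 375.2, since only my target gives both among these isomers. I will also extract 553.3, 361.2 and 585.3, because coincident peaks there indicate dmAdda variants. [Dha7]MC-LR shares 539.3 and runs with MC-LR, so I must confirm that it separates on my column.

Next I will calculate concentrations in real extracts from 539.3, 375.2 and 135.1, each against the authentic standard. The first two should agree, and an excess on 135.1 suggests hidden isomers. Their typical abundance is uncertain, so this comparison will tell me whether our reservoir has a problem. My quantitation limit must come from the weaker, selective ions.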